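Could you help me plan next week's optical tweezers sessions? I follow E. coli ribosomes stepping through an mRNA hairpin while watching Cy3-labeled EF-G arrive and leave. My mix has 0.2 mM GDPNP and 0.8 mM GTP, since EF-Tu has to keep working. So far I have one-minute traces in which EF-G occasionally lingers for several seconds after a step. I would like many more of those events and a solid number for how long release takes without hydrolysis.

Most people would add more GDPNP, leave the imaging alone, and pool the events. But bound EF-G appears to get unstuck by replacing GDPNP with GTP, and every recapture of analog delays that exit. Your stalls could become several times longer, so make the ratio your variable.

1. Estimate the dwells with τ ≈ τ0(1 + aR), where R is GDPNP:GTP, 1/τ0 is the analog's dissociation rate, and a is its relative capture efficiency. With a = 1, moving from 1:4 to 3:1 roughly triples the lifetime. This guide is unvalidated, so allow another factor of two.

2. Lower the excitation until the bleaching lifetime approaches ten times your longest expected dwell, or measure bleaching and use 1/τ = 1/τobserved − 1/τbleach. Otherwise it will flatten the trend. Record for several minutes and censor truncated events.

3. Run 0.2, 0.5 and 0.75 mM GDPNP, making each up to 1 mM with GTP. Include 1 mM GTP alone.

4. Keep visits that produce a step, timing them from unwinding to departure. Brief unproductive visits dilute the slow fraction.

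5. Fit each mixture by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast). Above all, do not share τslow between mixtures, since that erases the effect you are testing. The slow fraction f need not match the analog fraction.

6. Plot both against R. If only f climbs, the data fit EF-G leaving with analog bound. If τslow climbs too, exchange is supported, though only indirectly. In that case, quote each lifetime with its ratio and do not call it release without hydrolysis. Inspect long events for fluorescence gaps, which could mean one EF-G replaced another.

7. Collect your remaining data at whichever ratio yields the most complete long events per trace. Longer stalls and bleaching may cancel the benefit of extra analog.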